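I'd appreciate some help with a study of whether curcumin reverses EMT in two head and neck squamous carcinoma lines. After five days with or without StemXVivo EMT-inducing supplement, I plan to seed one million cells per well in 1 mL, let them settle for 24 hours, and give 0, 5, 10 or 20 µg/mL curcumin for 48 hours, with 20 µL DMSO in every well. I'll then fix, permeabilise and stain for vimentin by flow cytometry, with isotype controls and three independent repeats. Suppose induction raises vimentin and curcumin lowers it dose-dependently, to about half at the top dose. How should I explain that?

Intracellular flow cytometry measures antibody binding in whatever was fixed, including cells that were already dying. During apoptosis, caspases cleave vimentin, and cells shrink and lose protein. Staining can therefore fall without any return to an epithelial state, and isotype controls cannot reveal this.

Your doses make that a serious possibility. They correspond to about 14, 27 and 54 µM curcumin, while many carcinoma lines lose substantial viability at roughly 10–40 µM over 48 hours. Your high cell density may offer some protection, but the 2% DMSO adds stress. Matching the solvent across wells does not exclude it worsening curcumin toxicity. Cell death would be expected to increase with dose, producing the same trend you hope to see, and selective loss of vimentin-rich cells could contribute too.

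I would describe the result as a dose-dependent reduction in vimentin staining, which may well reflect toxicity, particularly at the upper two doses. It would not yet establish EMT reversal.

Run a viability curve in both lines, induced and uninduced, at your actual density, counting floating cells too. Reduce DMSO to about 0.1–0.2% and add lower curcumin doses. Then use a fixable viability dye before fixation and co-stain for cleaved caspase-3, choosing far-red or other channels clear of curcumin's green fluorescence. Reversal becomes a reasonable explanation if vimentin falls in live, non-apoptotic cells at doses that preserve survival, while E-cadherin rises and epithelial morphology returns.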